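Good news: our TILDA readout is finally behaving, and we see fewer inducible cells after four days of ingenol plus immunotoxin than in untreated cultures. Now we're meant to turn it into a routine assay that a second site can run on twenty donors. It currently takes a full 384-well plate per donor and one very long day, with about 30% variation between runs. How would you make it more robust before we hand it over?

First check that the drop reflects killing. TILDA normally relies on PMA/ionomycin, and four days of ingenol can downregulate PKC, which PMA needs. Surviving infected cells could therefore score negative, and an untreated comparator can't distinguish that from clearance.

1. In three donors, compare vehicle, ingenol alone, immunotoxin alone and the combination, ideally adding ingenol plus an irrelevant immunotoxin. The reduction against the ingenol-matched control is your evidence for targeted killing. Keep both that comparator and vehicle for all twenty donors, since ingenol's own effect may vary between them. Where it lowers the count beyond a preset noise margin, it might hide killing, so keep those donors in the analysis but treat their null results as inconclusive.
2. Test immediately and three and seven days after washout, on antiretrovirals. Adopt the earliest point when PMA-induced TNF or IL-2 matches vehicle. If it stays low, try CD3/CD28, which may also be blunted, and corroborate with intact proviral DNA.
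3. Concentrate wells at dilutions giving roughly 20 to 80% positives. Your 30% variation is respectable for TILDA, since counting only 10 to 20 positive events produces nearly that much noise. Keep the full plate for now.
4. Split the day after preamplification, freezing the product at −20°C for qPCR later.
5. Standardise reagent lots, stimulation time, live counting and the analysis script. Include a frozen reference donor and uninfected cells in each batch, with a donor's arms run together.

Before starting the twenty donors, have both sites run three to five blinded samples against agreed limits, such as estimates within twofold.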